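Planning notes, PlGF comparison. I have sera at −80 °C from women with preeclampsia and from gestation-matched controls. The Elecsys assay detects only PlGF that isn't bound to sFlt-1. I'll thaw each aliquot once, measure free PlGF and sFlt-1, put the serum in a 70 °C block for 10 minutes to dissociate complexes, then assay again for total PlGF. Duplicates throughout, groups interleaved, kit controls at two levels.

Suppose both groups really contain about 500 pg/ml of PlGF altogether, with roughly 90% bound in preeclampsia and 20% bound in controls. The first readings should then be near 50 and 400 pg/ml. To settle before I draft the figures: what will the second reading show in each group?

Let's follow the PlGF. After one thaw, we have about 50 pg/ml free and 450 bound in preeclampsia, against 400 free and 100 bound in controls.

In the block, could we denature PlGF along with its receptor? PlGF is a compact, disulfide-linked cystine-knot dimer, a fold that tolerates heat well, whereas sFlt-1 is a large, multidomain protein that should unfold more readily. We would have to lose a fifth of the PlGF just to cancel the rise in controls, which seems unlikely in ten minutes at 70 °C.

On cooling, could it bind again? That requires functional sFlt-1, and unfolding in hot serum should be largely irreversible. Could it instead stay behind in aggregated protein? We are near the temperature where serum starts to coagulate, so overshooting matters, but a brief exposure should leave cloudy liquid that we can clarify, with most PlGF still dissolved. Heating a spare serum spiked with PlGF would confirm recovery.

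We should therefore expect the second reading to be near 500 pg/ml in both groups, perhaps slightly lower from handling losses. That is about a tenfold rise in preeclampsia and a 1.25-fold rise in controls, so the original eightfold gap essentially closes.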